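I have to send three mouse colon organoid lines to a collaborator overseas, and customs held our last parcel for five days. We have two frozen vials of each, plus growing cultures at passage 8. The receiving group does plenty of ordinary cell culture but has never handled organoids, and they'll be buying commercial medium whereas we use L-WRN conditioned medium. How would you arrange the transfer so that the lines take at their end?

I'd send frozen vials in a liquid nitrogen dry shipper, from a fresh bank made from your growing cultures. Keep your two existing vials of each line at home as insurance.

- Freeze at least six vials per line, two or three days after splitting. Use fragments from two or three dense domes per vial in CryoStor CS10 or medium with 10% DMSO, cool at 1°C per minute, and move them to liquid nitrogen the next day.
- Test for mycoplasma, then thaw one vial per line into both your medium and the exact medium and matrix they'll buy. Colon organoids need added Wnt, which some mouse intestinal media lack in sufficient amounts. If growth is poor, add Wnt3a or a Wnt surrogate.
- Send two vials per line and hold back a second shipment. Include enough frozen L-WRN medium for two or three passages, separately on dry ice if necessary, so recovery doesn't coincide with a medium change.
- Choose a shipper rated for at least ten days, preferably fourteen. Dry ice is a good cheaper option if the courier will replenish it during customs holds. I wouldn't risk live cultures with your delays.
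- Settle the transfer agreement and import permits first, have a broker check the paperwork, and dispatch on a Monday. Declare any bovine serum, including that in the conditioned medium, as it can need extra documents.

Send a protocol with photographs of healthy and failing cultures, and have them practise plating domes beforehand. People used to cell lines need reminding to keep matrix on ice and to passage as fragments.

Join their first thaw by video, using just one vial. They should thaw quickly, wash out the DMSO, plate densely and include 10 µM Y-27632 for two or three days, feeding every other day. After two good passages they can compare media side by side and bank their own stocks. Keep your cultures going until they've successfully thawed one of those.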